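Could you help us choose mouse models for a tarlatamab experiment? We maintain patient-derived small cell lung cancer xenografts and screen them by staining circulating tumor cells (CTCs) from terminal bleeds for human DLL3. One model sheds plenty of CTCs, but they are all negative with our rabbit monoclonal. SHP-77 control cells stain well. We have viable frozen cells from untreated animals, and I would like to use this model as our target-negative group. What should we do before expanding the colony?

Find out where your monoclonal binds. If it recognizes the cytoplasmic tail, your proposed negative group might respond to treatment. Tarlatamab engages the outside of DLL3, and a splice change can apparently disrupt the tail while leaving that outer site usable. SHP-77 makes its own transcripts, so it would stain well regardless. Bleeding more mice would not resolve the question either.

Here is the plan I would follow.

1. Obtain an extracellular antibody, preferably one matching tarlatamab's site, and confirm that it works with your fixation. If your present clone already shares the drug's epitope, this mismatch does not apply.
2. Recover CTCs by depleting mouse blood cells, keeping a share for RNA. Accept DLL3-only cells that lack leukocyte markers, because many real positives may have no epithelial signal.
3. Use blood from healthy, tumor-free mice to define background. Score each model as DLL3-positive CTCs over total CTCs. Do not adopt the provisional human cutoff of 25% without revalidating it for your animals and antibody.
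4. Give most of your effort to the negative model. Stain its untreated cells for the extracellular domain, leaving out the permeabilization step. Make cDNA from those cells and from SHP-77, then amplify and sequence across the tail-encoding region. A gene-level expression value cannot tell you which isoform is present.
5. Decide using both results. If the surface stains and the tail is spliced differently, the original result was probably false, and the model is unsuitable as a negative control. If neither domain stains and there is little transcript, you have support for low expression in the CTCs. Check the implanted tumor too, and remember that any stain has a detection limit.

The evidence behind this mechanism is sparse, and the workup is reasoned from biology without formal validation. Until you have run it, record a negative tail stain as "cytoplasmic epitope not detected, drug binding undetermined" and leave the model unassigned.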